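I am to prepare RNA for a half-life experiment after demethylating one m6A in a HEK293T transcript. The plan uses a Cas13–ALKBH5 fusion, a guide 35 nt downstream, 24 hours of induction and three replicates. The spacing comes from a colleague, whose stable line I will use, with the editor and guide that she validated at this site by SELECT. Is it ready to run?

An inherited spacing makes me pause. A rule taken from one system tends to make another look as capable as the first, if they differ in something that the rule depends on. Reach does vary among these editors. With dLwaCas13a on a short linker to the ALKBH5 catalytic domain, the spacer should cover the methylated adenosine, and an offset copied from a longer-reaching fusion risks removing nothing.

But that error needs two different systems, and I have only one. Her measurement was made with this protein and this guide, on this adenosine, in these cells. I am extrapolating nothing, so I have no reason to move the guide or tile new ones. I'll keep the 35-nt spacing, induce for 24 hours, and collect the three replicates with the ordinary controls.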